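A fly biologist seeking a scarce mark of mitochondrial damage would expect isolating mitochondria to help. In flies lacking parkin, it hides most of the buildup. The mark sits on swollen, broken organelles, which probably separate into the fractions that get thrown out.

A plant biologist seeking pathogen proteins in a leaf's uptake vesicles might similarly discard a medium-speed pellet and keep the high-speed one. Most of the recoverable signal goes in the bin, probably because it travels in larger compartments. Both procedures select for how the target is supposed to behave, and lose whatever behaves otherwise.

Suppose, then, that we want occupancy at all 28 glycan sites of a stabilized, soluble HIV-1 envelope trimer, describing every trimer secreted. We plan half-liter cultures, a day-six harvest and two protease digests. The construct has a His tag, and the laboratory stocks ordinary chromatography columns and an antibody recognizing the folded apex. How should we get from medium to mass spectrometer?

An antibody that demands a particular shape also selects for expected behavior. Its flow-through corresponds to those discarded fractions, though the physical sorting is different. Trimers short of glycans may fold badly and slip through, leaving us to believe the glycan coat more complete than it is.

The analogies cannot give us the size. That is a particular, thinly documented fact: occupancy can read 20 percentage points or more too high, including at sites nowhere near the apex. So capture through the tag on nickel, remove monomers and dimers by size exclusion, and check the trimer on a native gel. Do this for at least two independent productions, and report each site with its purification route.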